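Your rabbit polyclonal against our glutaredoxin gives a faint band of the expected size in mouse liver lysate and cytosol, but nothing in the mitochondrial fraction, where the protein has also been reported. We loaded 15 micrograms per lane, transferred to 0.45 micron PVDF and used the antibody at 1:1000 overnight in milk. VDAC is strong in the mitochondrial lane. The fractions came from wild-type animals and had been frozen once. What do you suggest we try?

Most likely the mitochondrial pool is below your detection limit, since even the cytosolic band is faint. I would try these in order:

1. Improve retention of this small protein with 0.2 micron PVDF, 20% methanol and a shorter transfer (about 30 minutes at 100 V). A second membrane behind the first reveals blow-through.
2. Load 40–60 micrograms on a 15% or Tricine gel, and try 1:500 antibody in BSA with high-sensitivity substrate.
3. Blot for cytochrome c. Grx1 is reported in the intermembrane space, which can leak during isolation or thawing while VDAC stays put. If depleted, lyse fresh mitochondria directly.
4. Check the immunogen against the reported isoform, as Grx1 antibodies may miss Grx2 and Grx5.

Include recombinant protein and a cytosolic contamination marker. If still blank, try immunoprecipitation or targeted mass spectrometry.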